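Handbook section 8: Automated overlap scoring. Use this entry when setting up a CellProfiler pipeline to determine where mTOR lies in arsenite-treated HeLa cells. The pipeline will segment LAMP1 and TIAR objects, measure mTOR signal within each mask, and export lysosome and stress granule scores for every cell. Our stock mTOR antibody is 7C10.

1. Add an antibody reported to stain granule mTOR (likely option: sc-1549-R). In these cells 7C10 marks late endosomes and lysosomes, while another antibody marks granules. Software cannot recover an unstained pool.
2. Give each mTOR antibody its own identically treated coverslip with both markers, since ordinary secondaries cannot separate two rabbit primaries.
3. Score both masks for both antibodies to expose disagreement. One low score does not establish absence.
4. Report lysosomes from 7C10 and granules from the added antibody, naming the reagent in each column header so readers know its source.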